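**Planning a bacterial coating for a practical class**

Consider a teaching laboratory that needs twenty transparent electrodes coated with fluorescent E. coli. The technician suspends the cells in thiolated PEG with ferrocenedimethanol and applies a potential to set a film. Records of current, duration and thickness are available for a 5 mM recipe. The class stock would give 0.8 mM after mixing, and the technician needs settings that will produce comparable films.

Concentration must be settled before duration. Charge counts electrons collected by the electrode, whether or not they came from forming crosslinks. Living cells appear to reduce oxidized mediator, creating a cycle that carries current but builds nothing. This explanation is inferred, but the practical consequence is clear: below approximately 2 mM, extending a run to match charge yields little gel. Diluting the culture is unreliable, since the difficulty extends across OD600 1–6.

The technician should prepare a stronger stock and proceed as follows.

1. Mix cells with 50 mg/mL 4-arm PEG thiol and 5 mM mediator, fluorescently labeling about 0.1% of the polymer in a contrasting color.
2. Wait a fixed interval after loading, then apply +0.8 V for 60 s.
3. Rinse and measure by confocal microscopy, expecting around 60 µm.
4. Before adopting a leaner recipe, survey 0.5–5 mM over 10–120 s. Graph thickness and cell number against charge at each concentration, and work well above those where growth stalls.

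The boundary is approximate and comes from one formulation. It does not apply to cell-free gels, and much longer runs remain untested.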